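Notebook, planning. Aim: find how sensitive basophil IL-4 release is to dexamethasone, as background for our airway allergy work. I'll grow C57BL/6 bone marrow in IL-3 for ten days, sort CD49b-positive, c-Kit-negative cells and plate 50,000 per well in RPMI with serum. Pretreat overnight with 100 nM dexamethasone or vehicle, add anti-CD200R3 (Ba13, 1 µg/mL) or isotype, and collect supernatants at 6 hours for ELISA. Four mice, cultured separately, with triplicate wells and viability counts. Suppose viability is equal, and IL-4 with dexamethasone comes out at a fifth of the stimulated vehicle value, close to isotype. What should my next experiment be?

An 80% fall at one concentration would tell me that the response can be suppressed, but not how little drug it takes. Before building on it, I should consider whether anything else in these wells could produce that fall.

Dexamethasone can promote basophil apoptosis, particularly overnight without IL-3. Equal viability argues against that, though, and a hidden loss large enough to remove four fifths of the IL-4 seems unlikely after so many hours of exposure. The vehicle cells also went through the same sort and the same night and still responded well above isotype, so neither the sorting antibodies nor cytokine withdrawal explains the difference.

Ba13 works by engaging CD200R3, and the steroid might reduce that receptor as well as downstream signalling or IL-4 transcription. That would matter if I were claiming a mechanism or equating this with allergen challenge. For background on release under a named stimulus, any of those routes counts as suppression, so receptor staining wouldn't change my next step. Drug carried into the ELISA is no better as an explanation, since a small steroid at 100 nM has no plausible way to block a cytokine sandwich assay.

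What remains is the dose. At 100 nM, I expect most glucocorticoid receptors to be occupied, and the signal is already near the isotype floor. The midpoint could be 1 nM or 30 nM and give me much the same result. Those would be quite different answers to my question, and the information separating them lies at lower concentrations.

I'll run a dexamethasone titration next, from 0.01 to 100 nM in half-log steps, with constant solvent and the existing vehicle and isotype controls. Timing, stimulus and viability counts stay as they are. I'll fit a curve for each of four mice, averaging the triplicates, and report the IC50 with its spread between animals. I'm fairly confident that the suppression is real and that this range will bracket its midpoint.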